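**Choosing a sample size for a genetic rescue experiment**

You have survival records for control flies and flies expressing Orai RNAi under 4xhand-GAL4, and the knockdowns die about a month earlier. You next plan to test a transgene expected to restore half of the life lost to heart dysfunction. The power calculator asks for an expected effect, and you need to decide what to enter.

**Check first.** If the records came from winged flies, halving that month will probably leave the experiment underpowered. Orai or Stim knockdown with this driver also injures wings, likely because wing hearts express hand. Controls escape the injury, and the apparent cardiac deficit grows about 2.5-fold. Your real target may be nearer one week than two.

**Remedy.**

1. Collect a new baseline. On the day of eclosion, record wing condition and remove both wings from all knockdowns and controls, matching anesthesia.
2. Follow at least three independent cohorts of about 30 per genotype at 25 °C, with sexes separate and no more than ten per vial. Score and transfer every three days.
3. Subtract the wingless knockdown Kaplan–Meier median from the wingless control median.
4. Check that the wing-sparing driver tinC-GAL4 gives a similar gap.
5. Base the power calculation on half the wingless gap and the variability of those cohorts. Clip every group in the rescue experiment too.

**Caution.** Do not simply divide old results by 2.5. That approximate figure rests on limited evidence in males.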